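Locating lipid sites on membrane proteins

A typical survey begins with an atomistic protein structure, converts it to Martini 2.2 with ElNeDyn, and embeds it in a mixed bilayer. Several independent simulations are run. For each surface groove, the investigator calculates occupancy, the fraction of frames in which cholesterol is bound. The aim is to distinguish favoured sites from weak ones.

Occupancies arise as lipids encounter a surface formed largely by side chains. The elastic network, however, links backbone beads. A bulky residue can abandon its position against the core and enter the membrane, obstructing a site or creating contacts. Binding may change considerably while backbone RMSD stays low and replicas agree. Side-chain orientations must therefore be checked before occupancies are trusted.

1. Identify bulky residues, particularly aromatics, in and beside candidate grooves, including sites known from homologues.

2. Convert the atomistic reference to beads. Assign each residue a coordinate x, such as its outermost bead's distance from a core backbone bead, and note the reference value x₀.

3. Follow x over a pilot of a few microseconds, looking for lasting departures into lipid.

4. Judge each departure. Consistent inward packing in experimental structures and atomistic simulations marks it as artificial, whereas a homology model alone is less persuasive. Stable residues and atomistically mobile ones need no restraint.

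5. Apply V = ½k(x − x₀)² to the artificial cases. An internal distance or dihedral leaves the protein free to tilt and diffuse. Choose an initial k ≈ RT/σ², where σ is the atomistic standard deviation of x. Refine it against orientation, never occupancy.

6. Begin again from the reference orientation and retain the restraint during both equilibration and production, since a released residue can flip again. Handle equivalent residues alike when comparing proteins.

7. Verify the distribution of x, report occupancies with and without restraint, and confirm that distant sites change little.

For completed simulations, calculate occupancy separately in native and flipped frames. Rerun if an artificial flip matters or there are too few native frames to tell. An intact groove may truly bind weakly.

These steps have not been benchmarked. They rest on one residue position in monoamine transporters, so other proteins and newer force fields need their own orientation checks.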